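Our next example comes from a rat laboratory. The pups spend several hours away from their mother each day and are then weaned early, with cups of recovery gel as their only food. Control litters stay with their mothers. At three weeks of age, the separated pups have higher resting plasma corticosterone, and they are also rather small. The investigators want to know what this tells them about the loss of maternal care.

The usual approach credits the hormone rise to separation, which overlooks the fact that these pups also ate differently. Some recovery gels are low in protein and fat and lack vitamins. In early-weaned mice, such gel alone can lower weight and raise corticosterone, while moistened complete chow leaves both near control values. The food can decide whether there is any rise at all, possibly through malnutrition. That evidence comes from one mouse strain, so you must check it in rats.

First, read the gel's composition sheet, because some gels are complete. Next, compare normally reared controls with separated pups on gel and separated pups on moistened chow, using several litters each and humane endpoints that cover poor growth. To isolate daily separation, add unseparated pups weaned early onto each food. Finally, plot corticosterone against weight within each diet and sex. A rise confined to underweight pups suggests a nutritional contribution, without proving one.

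If the rise appears only on incomplete gel, call the model combined separation and nutritional stress.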